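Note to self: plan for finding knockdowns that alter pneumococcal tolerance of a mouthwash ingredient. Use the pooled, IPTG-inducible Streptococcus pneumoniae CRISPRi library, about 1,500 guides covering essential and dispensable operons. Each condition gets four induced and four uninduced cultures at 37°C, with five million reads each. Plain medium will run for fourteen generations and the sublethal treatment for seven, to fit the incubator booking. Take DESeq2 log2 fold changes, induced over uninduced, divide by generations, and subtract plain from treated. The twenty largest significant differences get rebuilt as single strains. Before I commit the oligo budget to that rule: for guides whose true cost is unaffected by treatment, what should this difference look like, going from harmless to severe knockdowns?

Take a guide whose cost is identical in both conditions, and follow its cells after IPTG is added. Repression has to develop, and existing protein has to be diluted or degraded before growth suffers. Dividing by total generations assumes that depletion starts immediately, yet this delay occupies more of a seven-generation run than a fourteen-generation one.

Suppose, for illustration, that the delay is three generations and the guide then loses half a log2 unit per generation. Treated cultures reach minus two, or minus 0.29 per generation. Plain cultures reach minus 5.5, or minus 0.39. Treated minus plain is about plus 0.11, although treatment changed nothing. A harmless guide gives zero, while doubling the cost doubles the false difference.

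Could a counting floor reverse this? Five million reads give roughly 3,300 per guide, leaving eleven to twelve log2 units before counts vanish. Complete arrest after that delay would lose about eleven in the longer run, so sequencing depth should mainly affect the severest or initially scarce guides. Cells escaping repression could impose an earlier floor. Either would understate the plain cost, pulling the difference down and possibly below zero.

The other worries are smaller. Uninduced cultures account for starting abundance, and normalisation should mostly shift all guides together. Four replicates reduce noise, but they cannot remove a shared bias, and will help it reach significance. Your top twenty could therefore fill with costly knockdowns that merely appear protective.

Expect a difference near zero for harmless guides, increasingly positive with severity, and perhaps flattening or reversing at the extreme. I am confident about the direction of the delay effect, but much less sure of its size or any reversal. Run both conditions for seven generations, which fits your booking, and rank that matched comparison. Before ordering oligos, plot the differences against average depletion across both conditions to check that severity alone is not choosing your hits.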